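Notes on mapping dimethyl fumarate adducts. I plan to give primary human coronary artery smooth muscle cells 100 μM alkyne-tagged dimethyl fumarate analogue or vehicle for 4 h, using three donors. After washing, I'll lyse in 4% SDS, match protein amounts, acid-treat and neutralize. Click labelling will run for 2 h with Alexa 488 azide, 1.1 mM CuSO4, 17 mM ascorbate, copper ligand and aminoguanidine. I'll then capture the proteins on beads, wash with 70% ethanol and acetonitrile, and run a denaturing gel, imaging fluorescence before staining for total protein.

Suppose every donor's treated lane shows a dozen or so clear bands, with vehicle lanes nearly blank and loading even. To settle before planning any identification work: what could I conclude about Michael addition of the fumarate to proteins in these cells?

If these bands misled you, the fault would lie in something that needs the probe, because the vehicle lane contains no alkyne. That nearly blank lane already excludes appreciable dye sticking or azide side reactions.

One hidden route is leftover probe coupling to protein thiols during the copper reaction, or reacting with cysteines exposed by SDS. To explain a dozen clear bands, substantial unreacted probe would have to survive four hours among millimolar glutathione and esterases, then washing and dilution into lysate. That is unlikely. Noncovalently bound probe should not survive the solvent washes and denaturing gel.

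Another route is the ester acylating lysines, leaving the double bond untouched. However, ordinary esters react slowly with amines at cellular pH, whereas fumarate diesters readily accept thiolates, so this should be minor.

You could conclude that the analogue covalently modifies multiple proteins in cells from all three donors, most likely by Michael addition to cysteine, and identification work is justified. The gel does not establish residues or occupancy, and a dozen bands need not mean a dozen targets. A saturated succinate analogue would test the double bond's role directly, while competition with untagged dimethyl fumarate would show which targets the drug shares.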